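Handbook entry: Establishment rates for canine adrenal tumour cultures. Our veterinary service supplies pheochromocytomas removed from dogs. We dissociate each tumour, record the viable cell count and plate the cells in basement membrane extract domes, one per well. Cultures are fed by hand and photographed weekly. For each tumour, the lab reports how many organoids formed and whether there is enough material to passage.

A dome count misses anything that grows outside the dome. In adult human pheochromocytoma cultures, cells can migrate out and form organoids from about day 14, while cells inside contract into a separate dense cluster. That evidence is limited and may not apply to dogs, so let your scans establish the location.

1. Scan wall to wall at 4×, through the dome's depth, at plating and weekly. The baseline records the dome outline and identifies plated aggregates.
2. Inspect the floor before feeding, pipette gently from a clear spot and check the spent medium, because outside organoids may be loose.
3. Count outside organoids, inside organoid-like structures and dense clusters separately, using one size threshold. Report organoids per viable cell plated, with location and day. Exclude aggregates and dense clusters, which would inflate the yield.
4. Keep the medium and rinse the floor before dissolving the dome, so that outside organoids are recovered. Label dense clusters separately, because their role is unknown.
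5. Rescan the emptied well and compare recovery with the count to reveal losses.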